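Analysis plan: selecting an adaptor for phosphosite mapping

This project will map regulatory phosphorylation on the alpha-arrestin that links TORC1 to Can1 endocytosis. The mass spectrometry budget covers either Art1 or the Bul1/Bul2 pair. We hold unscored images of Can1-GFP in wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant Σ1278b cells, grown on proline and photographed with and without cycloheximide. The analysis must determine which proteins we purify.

Repeat the imaging on ammonium before choosing a target. In proline-grown cells, cycloheximide can internalise Can1 with all three candidates deleted, so the existing images could lead us to reject the correct proteins.

The new cultures will use minimal medium at pH 6.1, with nitrogen supplied solely by 10 mM ammonium sulfate. Auxotrophies will be complemented genetically. Arginine, lysine and histidine will be excluded because substrate transport could wrongly direct us to Art1.

Galactose induction will be followed by one hour in 3% glucose and three hours with or without 50 µg/mL cycloheximide. The endpoint will be the change in mean membrane intensity divided by mean internal intensity. A rapamycin-sensitive Npr1 shift will verify TORC1 stimulation.

We will select the adaptors whose deletion prevents both the fall in this ratio and the appearance of Can1 ubiquitin conjugates at 30 minutes. We expect these to be Bul1/2.

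The proline images will be scored and reported separately, as our own check on an adaptor-independent response that remains thinly documented and unexplained.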